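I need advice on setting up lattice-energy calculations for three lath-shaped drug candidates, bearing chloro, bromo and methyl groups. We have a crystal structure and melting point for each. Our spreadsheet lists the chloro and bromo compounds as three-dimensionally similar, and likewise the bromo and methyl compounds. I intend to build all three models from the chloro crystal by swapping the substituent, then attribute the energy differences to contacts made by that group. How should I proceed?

Your models will represent the real solids only if all three share their entire packing, and the spreadsheet does not establish that. XPac can find three-dimensional similarity among alternate molecules while the intervening half differ. Mercury's usual 15-molecule comparison can also succeed for laths by covering just one double layer. Either way, you might calculate energies for an arrangement your compound does not adopt.

Begin by testing all three pairs, including chloro against methyl, because two partial matches may involve different parts of the bromo structure. For each pair, give XPac equivalent core atoms and keep its default tolerances initially. Open the resulting 3-D construct, if there is one, and make sure no molecules are skipped. A small dissimilarity index speaks only for those included, and lack of solvent offers no protection.

Next, run Crystal Packing Similarity in Mercury with molecular differences allowed, starting at 20% for distances and 20° for angles. Ask for 30 molecules if resources permit, and no fewer than 20. No size is guaranteed to suffice, so look at the cluster and expand it until it crosses beyond a double layer. Review near misses to see whether the tolerances are sensible.

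Enter the matched count next to each root-mean-square deviation, which excludes anything unmatched. Then transform the cells to a common setting and follow up any axis that has doubled.

Where the construct contains every molecule and the enlarged overlay is complete, report the pair as isostructural, with the index, count, deviation, atoms and tolerances. Your series may well pass, since it is unclear how often these partial matches occur. In that case, use your common template. Otherwise, describe what is shared and what differs, start each calculation from its own experimental structure, and treat packing as another possible source of the energy differences.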